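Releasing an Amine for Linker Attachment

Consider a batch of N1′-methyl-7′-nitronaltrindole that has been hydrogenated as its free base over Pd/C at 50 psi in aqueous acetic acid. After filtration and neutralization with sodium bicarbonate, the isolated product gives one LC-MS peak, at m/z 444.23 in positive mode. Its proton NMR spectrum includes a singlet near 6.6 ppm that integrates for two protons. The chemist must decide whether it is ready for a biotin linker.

Compare the observed ion with the calculated [M+H]⁺ of the amine. Both are 444.23, and the two-proton singlet fits the overlapping signals of an intact phenol ring.

When such hydrogenations are run in HCl, limited evidence suggests that a monochlorinated amine, 34 Da heavier, can form, and it would need removal before coupling. This preparation used the free base and acetic acid, so no chlorine source was present. The routine identity and purity checks are therefore sufficient. Dry the amine, confirm that no acetic acid remains, and attach the linker as usual.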